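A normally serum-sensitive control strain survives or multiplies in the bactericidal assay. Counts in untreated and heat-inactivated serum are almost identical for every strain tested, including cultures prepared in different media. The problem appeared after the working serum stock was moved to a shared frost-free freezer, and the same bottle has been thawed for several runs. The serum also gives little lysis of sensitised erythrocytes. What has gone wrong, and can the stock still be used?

The complement has almost certainly been inactivated by repeated thawing and the freezer's automatic defrost cycles. Survival of the sensitive control, no difference from heated serum and poor erythrocyte lysis all agree, and the last rules out a purely bacterial explanation. Don't use this stock as a complement source, since activity can't be recovered and adding more won't make it reliable. Repeat any runs since the move in which the control failed or was omitted.

Use a new lot or an untouched aliquot kept at −80°C. Thaw it once, mix gently, dispense single-use volumes on ice and return them promptly to −70°C or below. Keep each working aliquot on ice and discard the leftovers. Order serum sold as complement-preserved, because ordinary serum may have little activity.

Before testing your strains again, compare old, new and heat-inactivated new serum (56°C for 30 minutes) against the sensitive control and the erythrocytes. Only the unheated new serum should give strong killing and lysis. If it also fails, check that the buffer contains calcium and magnesium (typically 0.15 and 0.5 mM) and no EDTA or citrate, then try another lot. If it lyses erythrocytes but doesn't kill, restreak the control from its master stock and check the inoculum.

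Record the new lot's haemolytic titre as a baseline so that you can spot any decline early.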